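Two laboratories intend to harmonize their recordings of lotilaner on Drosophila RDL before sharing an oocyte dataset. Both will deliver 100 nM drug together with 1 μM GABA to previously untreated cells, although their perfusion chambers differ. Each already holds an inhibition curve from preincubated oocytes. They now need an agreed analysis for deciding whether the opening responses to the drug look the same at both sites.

Sites will be compared pulse by pulse, and a first response above baseline will not count as failed drug delivery. Lotilaner can potentiate before it inhibits, so we anticipate roughly 130% of control initially and roughly 70% thereafter. The existing curves will serve only for potency, because they imply about 30% remaining current and conceal the rise.

Each site will confirm that its GABA concentration is around EC10 or below. It will record five stable control pulses and four co-applications, all 30 seconds long at one-minute intervals. Every peak and end current will be scored as 100 × test current / equivalent current in the last control pulse. Scores will not be averaged over pulses, which would offset enhancement against block.

Delivery will instead be checked in fresh cells with fipronil, which should inhibit during its first application. Chirally pure inactive enantiomer should change responses by no more than about 10%.

Because evidence for the overshoot is limited, its size will be estimated at each site and will not be an acceptance criterion.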